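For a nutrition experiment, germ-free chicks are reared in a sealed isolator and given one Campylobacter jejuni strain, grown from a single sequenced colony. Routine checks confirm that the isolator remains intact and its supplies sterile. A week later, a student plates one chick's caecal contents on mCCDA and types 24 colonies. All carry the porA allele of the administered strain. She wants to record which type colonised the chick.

**Question 1. When would 24 matching colonies fail to identify the dominant type?**

They can fail when a bird may have acquired several types, as on a farm. Types are not equally likely to be picked, so an abundant one can grow on the plate yet never be typed. Composition must then be assessed by deep amplicon sequencing of the gut contents and of all the plate's growth.

**Question 2. Does that concern apply to this chick?**

It does not. The chick started germ-free, received one clone and remained isolated. There was no second founding type for picking to overlook. Ordinary colony typing is enough to confirm the identity of what grew, and sequencing a plate sweep is unnecessary for that purpose.

**Question 3. What should the student record?**

She should record that the chick was colonised by the administered type, with all 24 colonies matching at porA. Her confidence in single-type colonisation comes from the experimental design, which the picks corroborate. She should not claim that every cell is genetically identical, since mutations can arise during colonisation.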